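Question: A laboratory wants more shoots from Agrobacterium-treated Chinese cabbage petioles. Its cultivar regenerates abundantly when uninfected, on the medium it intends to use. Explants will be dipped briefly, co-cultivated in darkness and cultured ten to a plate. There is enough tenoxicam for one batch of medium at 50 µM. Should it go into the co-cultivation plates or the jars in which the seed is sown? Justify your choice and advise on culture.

Model answer: A recalcitrant genotype is the obvious fear, but this cultivar regenerates freely.

The options differ in whether treatment accompanies a challenge or precedes it. Where a drug is meant to soften a host's reaction, giving both together may be too late, because the reaction can begin before the drug takes effect.

Here the challenge is infection, which cuts regeneration even in responsive cultivars, and the drug dampens plant immunity. Defences may need lowering beforehand, although that explanation is unproven. The useful stage has to be known from experience: treatment during germination gives about 40% more shoots, while treatment during co-cultivation or shoot induction adds none. Choosing the plates would waste the supply.

The laboratory should therefore put 50 µM tenoxicam in the sowing jars and keep subsequent media free of it. As the evidence is narrow, some seed should germinate on solvent alone for comparison. Good performance without bacteria also does not validate the shoot medium, since infected explants need more auxin. The usual NAA and several higher concentrations should be compared on inoculated petioles, with constant cytokinin, and scored at 25–30 days.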